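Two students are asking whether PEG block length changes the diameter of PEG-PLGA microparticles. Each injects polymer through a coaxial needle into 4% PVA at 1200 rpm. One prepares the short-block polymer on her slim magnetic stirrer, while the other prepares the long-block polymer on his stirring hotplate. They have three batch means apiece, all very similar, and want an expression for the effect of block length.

Each polymer has its own stirrer. Diameter depends on delivered agitation, so write log(batch mean) = baseline + P(polymer) + S(stirrer) + error. Subtracting group averages gives ΔP + ΔS, plus noise. Replication shrinks only the noise, and neither equal settings nor a 1/rpm argument establishes ΔS = 0. Limited evidence suggests stirrers can alter diameter by about a third, so similar sizes could conceal opposing effects.

Making both polymers on one stirrer cancels S and isolates ΔP. Making both on each, in triplicate, also estimates ΔS and any interaction.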